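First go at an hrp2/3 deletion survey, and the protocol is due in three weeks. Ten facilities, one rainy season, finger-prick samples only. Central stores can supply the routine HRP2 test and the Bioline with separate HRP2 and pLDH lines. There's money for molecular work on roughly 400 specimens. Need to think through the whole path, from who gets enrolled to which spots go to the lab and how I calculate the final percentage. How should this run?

Adapt WHO's hrp2/3 surveillance template. Enrol consecutive, consenting patients with suspected malaria until you have 370 falciparum cases, 37 per facility. From one prick, run both RDTs, record each line and dry three spots, storing with desiccant. Treat anyone positive.

Malariae and ovale can trigger Bioline's Pf-pLDH line alone, mimicking a deletion. Code these "species unresolved", outside the 370 until confirmed. This may not happen everywhere, so check line patterns against PCR.

Send every Pf-pLDH-positive specimen negative on either HRP2 line, plus random HRP2 positives, reserving money for repeats. Run PCR for all four species first, recalling ovale patients to assess relapse prevention. Then run hrp2/3 qPCR on confirmed falciparum, calling deletions only when a single-copy falciparum gene amplifies well. Use 3D7, Dd2 and HB3 controls.

Divide cases with a negative routine RDT and confirmed hrp2 deletion by all enrolled falciparum cases, excluding those unresolved or with other species only. Report a 95% confidence interval allowing for facility clustering. An interval spanning WHO's 5% switching threshold is inconclusive.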